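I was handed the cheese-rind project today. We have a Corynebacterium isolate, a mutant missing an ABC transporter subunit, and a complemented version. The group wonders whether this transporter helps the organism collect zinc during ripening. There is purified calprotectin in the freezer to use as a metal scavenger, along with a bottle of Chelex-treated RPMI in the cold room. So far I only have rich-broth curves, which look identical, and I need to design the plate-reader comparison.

Growth under calprotectin reflects the loss of two metals, manganese and zinc. If I leave both scarce, the parent will run out of manganese however well it imports zinc, and could look just like the mutant. My main series therefore needs plentiful manganese and no added zinc.

First, I'll give the RPMI 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, plus enough MnCl₂ for 25 µM in the finished wells. Is that sufficient? Each heterodimer holds one manganese, and µg/mL divided by 24 gives µM heterodimer. My range of 0–400 µg/mL thus removes about 17 µM at most.

Next, I'll combine four volumes of medium with one of protein in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. The resulting calcium, around 0.7 mM, promotes tight binding. Overnight cultures will go 1:20 into unsupplemented Chelex-treated RPMI for an hour, then 1:50 into the plate.

Alongside, I'll titrate with neither metal, with 25 µM zinc, and with both. I'm looking for a mutant that struggles on manganese alone and recovers given zinc. Recovery by itself wouldn't persuade me, since surplus zinc also fills the site that traps manganese.

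I'll look at the raw curves before dividing each reading at 10–12 hours by its protein-free counterpart for that strain and medium. I'll quote an IC50 only if the fit converges. A minimal zinc supplement is justified only if a strain won't grow with manganese even without calprotectin.

Finally, I'll cross-check in rich medium with about 10–25 µM TPEN, including zinc rescue and the complemented strain.

This approach rests on one mutant in another species, and other labs report mixed outcomes, so I must pilot doses, timing and manganese tolerance. The minimum useful manganese level is unknown. Manganese might also block secondary zinc entry, but that is unproven. These plates won't tell me about manganese uptake or calprotectin's overall potency.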